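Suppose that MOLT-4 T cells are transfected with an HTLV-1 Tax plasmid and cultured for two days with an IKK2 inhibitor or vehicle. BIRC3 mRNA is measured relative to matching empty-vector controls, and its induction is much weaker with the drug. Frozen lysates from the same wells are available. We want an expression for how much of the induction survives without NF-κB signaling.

The natural first move is to divide induction with drug by induction with vehicle. That assumes both cultures contain equal Tax.

Write uninhibited fold change as F = 1 + g(T), where T is Tax protein. Blocking NF-κB leaves a fraction r of the response. However, NF-κB also stabilizes Tax in T cells, so T can drop to T′ despite steady mRNA and an NF-κB-independent promoter. Thus:

F′ = 1 + r·g(T′).

Even after subtracting baseline, the simple ratio gives r·g(T′)/g(T), which can be small when r = 1. Dominant-negative IκBα and NF-κB-defective mutants carry the same extra factor.

Isolating r requires g(T′). Since g may be nonlinear, dividing by Tax abundance is unreliable. Instead, titrate wild-type plasmid downward in uninhibited cells at constant total DNA, and plot induction against Tax measured on linear-range blots. Blot the treated lysates to find T′, then read off the expected fold change E:

r = (F′ − 1)/(E − 1).

Near one, Tax loss suffices as an explanation. Well below one, an additional NF-κB role is supported. As E approaches one, r becomes uninformative.

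This estimator is unvalidated, and laboratories disagree about Tax depletion, so first check whether T′ differs from T.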